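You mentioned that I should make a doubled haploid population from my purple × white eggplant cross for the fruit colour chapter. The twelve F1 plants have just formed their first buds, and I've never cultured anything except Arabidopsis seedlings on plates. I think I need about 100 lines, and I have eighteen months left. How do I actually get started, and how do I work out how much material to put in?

Start a 300-anther pilot now using the Dumas de Vaulx eggplant protocol, ideally with an experienced tissue culturist beside you. Also self the F1s, so you have an F2 as insurance, then remove other fruit to keep buds coming.

1. Match bud size to stage with DAPI squashes. You want vacuolate microspores to young bicellular pollen.
2. Sterilise buds in 70% ethanol for 30 seconds and 1% hypochlorite for ten minutes, then rinse three times in sterile water. Excise anthers without filaments.
3. Culture on the protocol's C medium with 2,4-D and kinetin for eight dark days at 35 °C, then four at 25 °C with 16-hour light. Some genotypes give only callus on C but embryos on auxin-free medium, so put half the pilot on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This is less established, so score embryos and callus separately and scale up whichever gives more normal embryos.
4. Transfer both sets to R medium with 0.1 mg/L kinetin. Move embryos, usually appearing in one to three months, to hormone-free MS.
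5. Check ploidy by flow cytometry, treat haploids' axillary buds with 0.5% colchicine in lanolin for 48 hours, and self. Confirm spontaneous diploids are homozygous with markers.

Divide 100 by your yield of fertile lines per anther. For illustration, five embryos per 100 anthers, half becoming plants and 60% of those setting seed, means about 6,700 anthers, or 560 weekly for twelve weeks.

Keep plating while the pilot develops, because reaching seed takes around a year and you may need to score colour on the original plants. Below about two embryos per 100 anthers on the better medium by month three, base the chapter on 200 F2 plants.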